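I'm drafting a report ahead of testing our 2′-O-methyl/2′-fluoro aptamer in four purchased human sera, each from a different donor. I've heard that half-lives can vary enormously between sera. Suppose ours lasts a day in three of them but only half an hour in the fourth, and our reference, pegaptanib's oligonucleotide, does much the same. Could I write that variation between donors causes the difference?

No, that would go beyond your evidence. Half-lives do differ more than tenfold between human sera, and your reference would show that the fast decay isn't unique to your aptamer. But a bottle's harshness could reflect its preparation, storage or contamination as well as its donor.

Collect fresh sera, including that donor's if possible, handle them identically and retest both molecules from minutes onward. Meanwhile, try keeping all four sera, using the reference to gauge harshness rather than to pass your candidate. Report each half-life separately and write that stability depended on the serum sample.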